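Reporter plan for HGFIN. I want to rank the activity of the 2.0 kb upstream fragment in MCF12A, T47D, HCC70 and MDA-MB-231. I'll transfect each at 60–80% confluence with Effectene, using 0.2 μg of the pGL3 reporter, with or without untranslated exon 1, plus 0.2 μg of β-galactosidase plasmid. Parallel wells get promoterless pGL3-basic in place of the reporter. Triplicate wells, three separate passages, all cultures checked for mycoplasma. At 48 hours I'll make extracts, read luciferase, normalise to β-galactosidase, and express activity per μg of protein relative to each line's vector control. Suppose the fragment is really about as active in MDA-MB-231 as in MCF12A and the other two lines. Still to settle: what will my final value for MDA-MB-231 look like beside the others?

Let's ask what a reporter assay relies on. It works most simply in one easily transfected line, where every well takes up similar amounts of DNA and handles the control plasmid alike. With four lines, we can't assume either.

Suppose MDA-MB-231 takes up a fifth as much plasmid. Its raw luciferase falls fivefold, but so does the co-delivered β-galactosidase, leaving the ratio intact. Poor uptake would only defeat us if the signals sank close to background. This line is routinely transfected with lipid reagents and luciferase is sensitive, so that is unlikely, and comparison with untransfected extract will confirm it.

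Next, the promoter driving β-galactosidase may differ in strength between lines. That would distort the simple ratio, but we then divide by pGL3-basic from the same line, normalised in the same way, so the factor cancels. Line-specific protein content cancels too, provided we treat both sets of wells identically.

What remains is pGL3-basic itself, whose low background transcription can vary between lines. It would have to be several times higher in MDA-MB-231 to make that line look clearly weak, and nothing here points to that. It could easily shuffle close rankings, though.

So we should expect MDA-MB-231 to give about the same fold activity over vector as MCF12A, T47D and HCC70, comparing like constructs, even if its raw light output is lower. We should treat small differences among them as a tie.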